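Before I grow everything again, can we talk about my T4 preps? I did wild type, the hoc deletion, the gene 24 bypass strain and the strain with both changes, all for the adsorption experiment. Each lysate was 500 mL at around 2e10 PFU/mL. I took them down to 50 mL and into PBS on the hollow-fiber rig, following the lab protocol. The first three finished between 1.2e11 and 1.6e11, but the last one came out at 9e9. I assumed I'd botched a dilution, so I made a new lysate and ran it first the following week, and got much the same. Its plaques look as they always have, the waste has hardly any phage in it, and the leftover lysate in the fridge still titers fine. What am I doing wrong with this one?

Probably nothing. T4 lacking both gp24 and Hoc can lose infectivity on hollow fiber, even at low pressure. Hoc usually matters little for stability, but may brace the bypass head against flow and pressure. By titer times volume, you've twice recovered about 5%, against 60 to 80%, and your checks argue against leakage or bad lysate.

Before regrowing, run your leftover lysate through a gravity Sepharose 4B column in PBS, collect the void peak and titer it. This dilutes the phage, but starting at 2e10 is ample for most adsorption assays. The fallback is simply dialyzing the lysate.

If recovery stays low, or you need the rig, check these alongside wild type:

1. Pumping damage is likeliest. Recirculate a portion with the permeate closed, titering every 15 minutes. Halving the crossflow, keeping pressure low and submerging the return line to prevent foam might help, but confirm recovery in repeated pilots before scaling up.
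2. PBS may destabilize it by washing out magnesium. Dilute some lysate a hundredfold into PBS with and without 1 mM MgCl2, and hold it for the length of a run. If only plain PBS loses titer, add magnesium, or use SM buffer if your assay allows.
3. It may be clumping or sticking to the fibers. Concentrate less and titer a buffer flush, permeate closed. If it's still unclear, EM of the bad prep can distinguish broken heads from clumps.

Prepare all four strains the same way, and don't use the 9e9 preps, because the survivors may be unrepresentative.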